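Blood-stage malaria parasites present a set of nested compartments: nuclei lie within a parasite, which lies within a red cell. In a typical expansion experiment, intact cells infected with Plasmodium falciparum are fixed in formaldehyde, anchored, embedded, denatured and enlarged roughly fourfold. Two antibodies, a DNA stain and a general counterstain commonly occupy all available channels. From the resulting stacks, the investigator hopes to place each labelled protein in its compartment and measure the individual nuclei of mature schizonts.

The decisive choice is the counterstain's diluent. DyLight 488 NHS ester delineates the membranes of all three compartments when applied in PBS containing 3% bovine serum albumin (BSA). In PBS alone, the conventional choice for amine labelling, it accentuates protein-dense rhoptries and centriolar plaques at the expense of boundaries. Prior blocking does not change this. Work requiring both patterns calls for separate gel pieces.

Following primary antibodies, gels are incubated with 10 µg/mL ester, secondary antibodies and DAPI in 3% BSA/PBS for 2.5 hours at room temperature in darkness. They are washed, re-expanded and optically sectioned at 0.2–0.3 µm intervals. In segmented schizonts, subtracting the ester channel from DAPI sharpens the divisions between nuclei before automatic thresholding. The resulting surfaces require inspection, and their DNA-based volumes may be divided by the cube of the linear expansion factor.

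The effect is unexplained and sparsely documented, and it does not establish lipid specificity. Confirm it by comparing diluents within one gel, especially after changing dye or fixative, and record the diluent with each image.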